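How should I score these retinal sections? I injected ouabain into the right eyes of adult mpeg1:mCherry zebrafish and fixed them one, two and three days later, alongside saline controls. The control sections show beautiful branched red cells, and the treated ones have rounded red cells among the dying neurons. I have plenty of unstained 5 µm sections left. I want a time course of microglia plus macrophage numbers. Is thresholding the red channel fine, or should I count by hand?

Best answer: Your samples all fall 24–72 hours after a destructive lesion, when many apparent macrophages lack mCherry. Either way of counting red cells will underestimate the response. Controls hide this because essentially all their leukocytes express the reporter.

Block your spare sections in 20% goat serum for 30 minutes. Apply rabbit anti-zebrafish L-plastin overnight, then a far-red secondary for an hour, and DAPI. **Count every intact nucleus surrounded by L-plastin, whether or not the cell is red.** Requiring both signals restores the undercount. Skip engulfed pyknotic nuclei.

Score the inner retina in three or four non-adjacent sections per fish. Report 100 × count / length in µm along the base of the outer nuclear layer, since swelling distorts areas.

L-plastin labels other leukocytes too, so stain neighbouring sections at each time point for Mpx and with H&E. If neutrophils are rare and irregular, vacuolated cells dominate, your count approximates microglia plus macrophages. Otherwise, subtract neutrophil density or report total leukocytes. The shortfall has not been quantified, so calculate yours as 1 − (double-positive / L-plastin-positive cells).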